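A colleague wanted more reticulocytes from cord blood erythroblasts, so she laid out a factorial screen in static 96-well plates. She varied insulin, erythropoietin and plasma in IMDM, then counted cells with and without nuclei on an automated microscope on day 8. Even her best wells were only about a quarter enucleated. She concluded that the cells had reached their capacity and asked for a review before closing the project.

Add the basal medium as a factor. Divide cells from three or more donors between IMDM and human plasma-like medium (HPLM), with equal density and feeding. Give both 2% human serum, 500 µg/mL holo-transferrin and 3 U/mL erythropoietin, which suffice in HPLM. Every well in this screen shared IMDM, whose nutrients and salts differ from blood's in ways that even 10% plasma does not offset. HPLM can roughly double day 8 enucleation and increase cell numbers. Compare viable enucleated cells per cell seeded before declaring a limit.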